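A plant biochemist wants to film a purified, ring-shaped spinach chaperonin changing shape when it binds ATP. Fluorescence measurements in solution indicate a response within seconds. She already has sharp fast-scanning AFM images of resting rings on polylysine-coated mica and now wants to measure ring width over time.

Each image records a ring bound to a support. If changing shape means loosening those contacts, they add an energy barrier E. In a simple model, the rate becomes k = k₀ exp(−E/RT), where k₀ is the free rate and RT is the molar thermal energy. An extra 5RT slows the change about 150-fold, so the steadiest rings may respond worst.

Weak attachment reduces that penalty but gives noisier images. Averaging N aligned particles divides independent noise by √N, whereas no processing restores motion that never happened. She should therefore choose the weakest attachment that permits imaging.

She can start with uncoated mica soaked in 1 M KCl for 30 minutes, rinse into her activity buffer, and adsorb the rings. After a baseline, she should uncage ATP while scanning, relocate the rings in every frame, and measure averages of about ten at matched times.

This approach rests on limited experience with P2X4, so she should compare surfaces under identical conditions against her fluorescence timing and include a UV-only control.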